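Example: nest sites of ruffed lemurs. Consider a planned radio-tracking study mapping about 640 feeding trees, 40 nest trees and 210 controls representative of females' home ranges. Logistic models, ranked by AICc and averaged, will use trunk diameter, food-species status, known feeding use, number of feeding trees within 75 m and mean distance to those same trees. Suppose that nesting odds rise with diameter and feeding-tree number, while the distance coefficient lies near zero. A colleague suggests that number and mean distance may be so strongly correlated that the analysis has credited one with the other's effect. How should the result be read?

Let's draw a circle of radius 75 m and scatter feeding trees inside it. As we add trees, the nearest one gets closer to the center, which is probably our colleague's intuition. But our variable is the mean distance to all trees in that circle. With random placement, that averages two-thirds of the radius, or 50 m, whether we have five trees or fifty. More trees reduce its scatter without shifting its expectation, so no correlation is built in.

Clumping could create some. A tree at the center of a patch has many close neighbors, but one beside a patch has many distant ones, so the effects partly offset. We would need a correlation of roughly 0.7 or more in magnitude before attribution became troublesome, and this geometry makes that unlikely. Even then, we would mainly expect wide intervals and AICc support split between competing models. A plot of the two predictors will check this.

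Now we consider what the other steps do. Radio-tracking finds only feeding trees that animals were seen using, but drawing controls from the same home ranges limits differences in coverage. Mapping errors of a few meters move a few trees across the boundary. Empty circles have no mean distance, so we should not code them as zero or 75 m, which would manufacture a correlation. Diameter, food-species status and feeding use describe the focal tree and impose no link between our two neighborhood measures. Model averaging can shrink weak coefficients, and with 40 nests and a narrow spread of mean distances, a small distance effect could be missed.

We should read the result as it stands: females tend to nest in larger trees with more feeding trees within 75 m, and there is no evidence that the average distance of those trees adds anything. The count is unlikely to have taken credit for a mean-distance effect. Being near food still matters, since that is what the count measures.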